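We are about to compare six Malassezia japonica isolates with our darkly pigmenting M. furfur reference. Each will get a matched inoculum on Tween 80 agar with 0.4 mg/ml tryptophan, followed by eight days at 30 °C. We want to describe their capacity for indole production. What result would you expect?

Your plan asks for biosynthesis on a very lean base. Organisms lacking a supporting nutrient can stay alive while their output falls away. Fly larvae, for example, flee Erwinia-laced yeast on nutrient agar but stay put on plain agar, where the bacteria probably cannot make their repellent.

I would not be surprised by pale isolates, but calling them nonproducers could be wrong. Even within M. furfur, one strain can brown on your agar while another capable one barely does, at up to 0.5 mg/ml tryptophan. Carbon and inorganic sulfur matter alongside nitrogen.

Whether M. japonica behaves similarly needs checking. Screen on peptone-free mDixon with and without tryptophan, and retest anything pale on glucose, salts and lipid agar containing 0.5 g/l MgSO4. Tryptophan-dependent browning on either would reveal a producer.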